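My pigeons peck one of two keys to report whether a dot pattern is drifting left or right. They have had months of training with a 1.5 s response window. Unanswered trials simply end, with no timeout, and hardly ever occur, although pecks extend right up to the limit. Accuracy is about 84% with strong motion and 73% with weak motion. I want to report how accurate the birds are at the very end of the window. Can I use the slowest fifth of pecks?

That bin includes much earlier pecks, so it will overstate the endpoint if accuracy is still falling.

A familiar window can make a decision maker settle for less and less evidence, even when lateness goes unpunished. Omissions then stay rare, and accuracy sinks gradually to around chance for strong and weak stimuli alike. The support comes from practised humans and varies between labs, so test it in your birds.

For each bird and motion strength, count omissions and fit individual trials with:

logit(p) = b0 + b1·min(RT − a, 0) + b2·max(RT − a, 0)

Here p is the probability correct and RT is response time. Keep b1 ≥ 0, and search a grid for the breakpoint a with the least squared error. Evaluate each curve at 1.5 s and report the confidence interval across birds.

Look for a steep fall, an endpoint near 50% and rare omissions together, since fluctuating evidence quality also causes a decline. Because you are partly extrapolating, confirm that the RT tail is smooth and that this regression doesn't also reach chance on simulated fixed-bound diffusion data.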